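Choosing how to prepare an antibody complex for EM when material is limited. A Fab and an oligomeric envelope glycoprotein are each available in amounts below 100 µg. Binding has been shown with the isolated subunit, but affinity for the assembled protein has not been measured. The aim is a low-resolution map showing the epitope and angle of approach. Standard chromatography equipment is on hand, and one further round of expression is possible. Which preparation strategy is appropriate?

Mix the two directly and use negative stain, skipping size exclusion of the complex. With unknown affinity, a column could strip off the Fab and consume much of your material, whereas a stain map at about 20 Å needs only a few micrograms.

Incubate 5 to 10 µg of glycoprotein at 0.5 to 1 mg/mL with about three Fabs per protomer for an hour at room temperature. Dilute an aliquot to 0.01 to 0.02 mg/mL in Tris-buffered saline, apply immediately to glow-discharged carbon, and stain with 2% uranyl formate. Prepare an unliganded grid too. Collect 20,000 to 50,000 particles and classify without symmetry, since partial occupancy still gives the epitope and angle.

The main risk is that the epitope is buried in the oligomer. If BLI is available, spend a few micrograms checking, with the isolated subunit as a positive control. Slow dissociation makes a small Superose 6 column worthwhile if free Fab crowds the images. For fast dissociation, raise the Fab excess, or crosslink with about 0.1% glutaraldehyde for five to ten minutes and quench with Tris, starting in an amine-free buffer.

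Hold the expression round until you've seen these grids. If binding is weak, use it to make more Fab. If only the subunit binds, or the oligomer falls apart, make subunit and image it with a second Fab of known epitope for orientation.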